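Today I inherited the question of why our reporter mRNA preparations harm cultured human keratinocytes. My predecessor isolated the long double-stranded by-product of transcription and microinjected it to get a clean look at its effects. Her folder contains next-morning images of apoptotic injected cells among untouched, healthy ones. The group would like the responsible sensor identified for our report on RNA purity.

My instinct is to test only cytosolic sensors, but a needle does not guarantee that endosomes stay out of it. Healthy cells next door tell me nothing about compartments within the injected one.

HeLa cells show why this matters. There, PKR activation alone kills roughly half, and TLR3 stimulation hardly any. Together they kill almost all, because arrested translation drains cFLIP and lets TRIF activate caspase 8. Whether keratinocytes behave likewise is something I must establish.

So I need TRIF and PKR knockouts, the double knockout and parental controls, filmed from 3 to 24 hours. Morning snapshots could miss a delay. I will also inject after six hours of 20 µM chloroquine, staining G3BP1 and TIAR to check that PKR still produces granules.

Then I will put gyrase B–PKR into PKR-null cells and add 10 nM coumermycin, 5 µg/ml poly I:C, or both. I am looking for S(both) < S(coumermycin) × S(poly I:C), where S is fractional survival, with that gap closing without TRIF. Naming TLR3 itself will take its own knockout.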